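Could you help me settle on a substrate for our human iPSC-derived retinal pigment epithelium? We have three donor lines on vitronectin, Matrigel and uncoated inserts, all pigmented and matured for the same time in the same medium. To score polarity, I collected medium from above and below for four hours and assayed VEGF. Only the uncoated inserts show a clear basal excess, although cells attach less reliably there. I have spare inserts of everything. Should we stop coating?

Keep your coatings until you have examined the cells themselves. Such a brief collection can hide basal bias on a coated insert even when the monolayer is properly polarized, so the uncoated group's lead may mean little.

1. Fix spare inserts from every line and substrate, saving a piece of each for ZO-1 and actin.
2. Prepare frozen cross-sections and label nuclei and the basolateral protein BEST1. Confocal side views will do only if you confirm that both surfaces are resolved through the pigment.
3. Measure summed BEST1 fluorescence per unit of signal area on each side. Your score is the basolateral value over the apical value, and it should exceed one.
4. Order the substrates by average score across lines. Where line-to-line scatter covers the difference, let resistance, morphology and reliable growth decide.
5. Confirm that your favorite has continuous junctions, actin rings and few mesenchymal cells.

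This approach comes from pig cells, so the best substrate for human lines needs your own check. A volume-corrected, 24-hour VEGF collection can add support, but localization should decide.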